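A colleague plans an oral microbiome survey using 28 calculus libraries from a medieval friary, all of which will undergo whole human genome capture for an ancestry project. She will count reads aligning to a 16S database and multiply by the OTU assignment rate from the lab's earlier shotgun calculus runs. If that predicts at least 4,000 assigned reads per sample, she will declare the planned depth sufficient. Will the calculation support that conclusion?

It will not. For unknown reasons, the capture workflow roughly halves the fraction of apparent 16S reads assigned to OTUs in calculus, although the 16S proportion does not fall. Her predicted 4,000 could be nearer 2,000.

She should sequence a few libraries before and after capture, subsample equally, process identically, and compare unique assigned reads per million sequenced, keeping duplicates in the denominator. If that yield holds, capture calls for no extra depth. If it falls, she should try proportionally deeper sequencing and confirm that it adds unique assigned reads. Either way, she should budget from the captured yield.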